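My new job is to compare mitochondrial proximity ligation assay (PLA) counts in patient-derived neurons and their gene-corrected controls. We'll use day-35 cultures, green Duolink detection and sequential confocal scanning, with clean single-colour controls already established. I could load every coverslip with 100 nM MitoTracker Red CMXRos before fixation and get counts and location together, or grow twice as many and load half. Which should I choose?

Bleed-through is what people will ask about, but sequential scanning with clean single-colour controls takes care of that. I'm less comfortable that the economical design puts a locating label into the very cells I count. Keeping two signals apart in the microscope doesn't show that one label has left the other assay intact. And if it hasn't, groups that take up different amounts may suffer different errors.

The patient neurons may have a different membrane potential, and so a different dye load. If the dye loses me spots, I could mistake unequal undercounting for an effect of the mutation, or miss a real effect.

What I actually know is narrow. MitoTracker Red CM-H2XRos, loaded at 500 nM for 30 minutes before fixation, can reduce PLA spot numbers, and the reason is unknown. Mine is a related dye at a fifth of that concentration, so I can assume neither harm nor safety.

I'll grow the extra coverslips. Counts and negative controls will come from the unstained half, and the stained half will show location and mitochondrial volume, with immunofluorescence replacing the volume measurement if potential differs. In the first run I'll also image both halves identically and calculate, for each genotype, one minus the ratio of stained to unstained spots per cell. Only if that loss is similar in both, and small against the difference I'm after, will I merge the sets in later runs.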